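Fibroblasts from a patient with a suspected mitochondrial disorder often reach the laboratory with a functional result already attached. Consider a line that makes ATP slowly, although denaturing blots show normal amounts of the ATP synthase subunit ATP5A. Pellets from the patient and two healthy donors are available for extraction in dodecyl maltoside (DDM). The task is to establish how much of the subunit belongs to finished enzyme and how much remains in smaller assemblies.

The appropriate separation is high-resolution clear-native PAGE. The more familiar blue-native method uses Coomassie G-250, which can itself detach F1 from Fo. Detached F1 resembles an assembly intermediate, and trying other detergents with the dye still present cannot exclude this error.

1. Extract on ice for 15 minutes in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate DDM from 1–2.5 g per gram of protein, then hold the ratio constant. Centrifuge at 16,000 × g for 20 minutes.
2. To the supernatant, add one-tenth volume each of 50% glycerol and 0.1% Ponceau S. No sample or buffer should contain Coomassie.
3. Load 5–10 µg of protein on a 3–12% gradient gel with a 3% stack.
4. Start with a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, whose mixed micelles provide charge. Use 50 mM bis-tris-HCl at the anode, with both near pH 7.0.
5. Run at 4°C, at 100 V through the stack and then 200 V, limited to 15 mA. Retain the front.
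6. Immunoblot for ATP5A. Holoenzyme lies near 610 kDa, F1 near 390 kDa and free subunit near the front. Enzyme lacking the mitochondrially encoded subunits may appear near 550 kDa.
7. Divide holoenzyme signal by total ATP5A signal in the lane for a semi-quantitative assembled fraction.

Healthy donors should show little free F1. Confirm the holoenzyme with an ATP8 antibody, and use cells lacking mitochondrial DNA to locate true subassemblies. Stain a parallel gel for ATP hydrolysis by lead phosphate precipitation, judging by position because free F1 is also active.

Evidence for dye-induced dissociation is qualitative. It is partial, affects only some samples and has no established correction factor. To check your material, run one extract by both methods and look for F1 appearing only with Coomassie.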